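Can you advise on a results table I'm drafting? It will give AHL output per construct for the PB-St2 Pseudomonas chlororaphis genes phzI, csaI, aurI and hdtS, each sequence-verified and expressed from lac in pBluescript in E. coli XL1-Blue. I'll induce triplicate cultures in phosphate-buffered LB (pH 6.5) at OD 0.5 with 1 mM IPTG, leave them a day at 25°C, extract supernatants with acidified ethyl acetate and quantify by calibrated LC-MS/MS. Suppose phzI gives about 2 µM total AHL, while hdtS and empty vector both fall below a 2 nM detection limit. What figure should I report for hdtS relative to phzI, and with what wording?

Let's follow the AHL from the gene to the detector. First we need active enzyme, and E. coli might make HdtS poorly or lack its preferred substrate. But it supplies S-adenosylmethionine and acyl-ACPs, this is a bacterial gene expressed at a gentle 25°C, and phzI shows that the system can make AHL. HdtS also belongs to the lysophosphatidic acid acyltransferase family, so a role in phospholipid synthesis explains a negative more readily than host failure does. Sequence verification doesn't prove expression, though, so we limit the claim to these conditions.

Once made, an AHL could open its lactone ring. That would be a real concern in plain LB turning alkaline, but buffering at pH 6.5 and the low temperature slow it, and acidified ethyl acetate recovers intact AHLs well.

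Next we discard the cells, and some long-chain AHL could stay in their membranes. To hide even a tenth of the phzI output, about 99% would have to be lost. That is unlikely, although trace production could be missed. At the detector, we have 2 nM divided by 2,000 nM, or 0.1%, provided the limit refers to the original supernatant.

We should report hdtS as "not detected (<2 nM; <0.1% of phzI)", with the same entry for empty vector. The footnote can read: "No AHL was detected in supernatants of E. coli XL1-Blue expressing the hdtS construct under these conditions; the value is an upper bound set by the detection limit." We should list the AHLs monitored, say if the limit is per compound, and avoid writing "zero" or "inactive".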